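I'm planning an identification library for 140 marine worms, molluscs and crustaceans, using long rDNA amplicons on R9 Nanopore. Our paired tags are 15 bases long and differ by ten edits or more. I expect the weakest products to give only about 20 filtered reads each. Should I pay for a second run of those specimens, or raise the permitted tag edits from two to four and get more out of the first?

Hold both tags to two edits, and book the second run. Twenty reads is below the minimum of 30, so repool the weak products to reach 100 or more. Four edits might triple your counts, but in broad R9 rDNA pools it mixes samples despite well-separated tags, and plant consensuses end up with roughly ten times the error. For your animals, that is a risk to check before any loosening, by comparing misassigned reads and equal-depth consensus error against references at two, three and four edits. Build the library at two.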